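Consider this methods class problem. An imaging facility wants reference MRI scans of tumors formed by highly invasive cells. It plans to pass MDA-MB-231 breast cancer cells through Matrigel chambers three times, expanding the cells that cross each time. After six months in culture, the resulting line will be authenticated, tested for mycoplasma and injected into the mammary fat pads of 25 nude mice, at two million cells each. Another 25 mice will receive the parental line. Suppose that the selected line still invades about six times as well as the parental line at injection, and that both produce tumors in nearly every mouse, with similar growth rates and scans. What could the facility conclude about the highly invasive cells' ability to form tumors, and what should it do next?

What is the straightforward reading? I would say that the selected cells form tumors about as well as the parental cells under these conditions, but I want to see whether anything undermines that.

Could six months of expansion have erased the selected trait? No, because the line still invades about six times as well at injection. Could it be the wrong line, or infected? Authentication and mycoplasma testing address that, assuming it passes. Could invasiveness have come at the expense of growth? Similar growth would argue against that only if the invasive cells were the ones growing. Do I know that they were? Ordinary parental cells also cross Matrigel, so some could survive every round and expand during the six months. A mixture could still invade six times as well overall and authenticate perfectly. If its invasive members grew poorly in mice, the others could supply tumors that looked just like the controls. Using 25 mice would only repeat that ambiguity.

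What can I claim, then? Only that this possibly mixed line produces tumors. I am sure the design cannot identify the cells responsible, though I cannot predict which would prevail.

What should happen next? The facility should find a heritable difference that identifies the enriched cells, trying DNA-content cytometry and copy-number profiling, or else barcode clones with tested invasiveness. It should save a sample of the inoculum and compare the invasive cells' fraction there with their fraction of human cells in each tumor. Where they predominate, the scan can serve as the intended reference. Where they have been displaced, it cannot.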